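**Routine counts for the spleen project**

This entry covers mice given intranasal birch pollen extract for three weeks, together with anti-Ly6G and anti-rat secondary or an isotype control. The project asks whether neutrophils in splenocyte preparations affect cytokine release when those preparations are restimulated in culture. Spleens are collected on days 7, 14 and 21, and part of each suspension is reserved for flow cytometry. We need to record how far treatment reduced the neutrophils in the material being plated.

A total neutrophil count is appropriate for this job. Separate subset counts matter in nasal mucosa, where Siglec-F+ neutrophils can be plentiful and may be depleted more consistently than Siglec-F− cells over weeks. Our material is spleen, where Siglec-F+ neutrophils are scarce, so splitting would add little.

1. Collect treated and identically challenged isotype mice on the same day. Inflammation changes neutrophil numbers over time, so each harvest needs its own reference.
2. Dissociate each whole spleen, lyse the red cells and count viable cells. Spleens differ in size, which makes percentages alone unreliable.
3. Apply a viability dye, block Fc receptors, and stain CD45 and CD11b. These steps identify living myeloid cells and limit nonspecific binding.
4. Fix, permeabilise and stain for Ly6G inside the cells. The injected antibody covers surface Ly6G, so surviving neutrophils would otherwise seem to have vanished.
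5. Draw one gate around live, single CD45+ CD11b+ Ly6G+ events. Multiply their fraction of live single cells by the viable cell yield to obtain neutrophils per spleen.
6. Work out percentage depletion as 100 × (1 − average treated count / average control count for that harvest). Attach a confidence interval, because mice vary in their response.
7. Compare that figure with the project's acceptance threshold and file it with the culture results, along with the neutrophil percentage in the plated suspension. Cultures that retain many neutrophils cannot rule out a neutrophil contribution.
8. Label the result as splenic depletion, because it does not establish what happened in the nose.

The nasal pattern itself is not firmly established, and findings vary from lab to lab. Anyone extending this project to nasal tissue should check it there by staining Siglec-F in both groups. Adding that stain to a control spleen tube is also an easy way to confirm that the subset is rare here.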